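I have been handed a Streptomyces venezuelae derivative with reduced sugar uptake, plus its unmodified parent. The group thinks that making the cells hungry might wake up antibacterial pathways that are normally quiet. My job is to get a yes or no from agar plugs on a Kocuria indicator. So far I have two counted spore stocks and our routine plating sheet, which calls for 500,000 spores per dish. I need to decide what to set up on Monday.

I should compare these strains at about a thousand viable spores per dish. With half a million, the parent could run through its food and begin making antibiotics anyway. I would be comparing two hungry cultures and might wrongly answer no.

So I'll dilute each stock to 10⁴ per mL and spread 100 µL. Every 9 cm dish gets exactly 20 mL of R2YE, to keep the food per spore constant. I'll omit the phosphate addition, since quieting the parent that way could silence both.

Will this carry over to sugar uptake? The idea comes from ATP drain, where evidence is sparse and labs have had mixed outcomes. I'll check with extra dishes at 10⁴ and 10⁵, all at 28 °C, taking plugs from matched patches at 48, 72 and 96 hours.

I want dependable growth with little clearing around the parent, and then a fresh repeat. The mutant may grow differently, so I also need dry weights from cellophane plates. Even if the zones look alike, I won't answer no until I've compared agar and mycelium extracts on one LC-MS.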